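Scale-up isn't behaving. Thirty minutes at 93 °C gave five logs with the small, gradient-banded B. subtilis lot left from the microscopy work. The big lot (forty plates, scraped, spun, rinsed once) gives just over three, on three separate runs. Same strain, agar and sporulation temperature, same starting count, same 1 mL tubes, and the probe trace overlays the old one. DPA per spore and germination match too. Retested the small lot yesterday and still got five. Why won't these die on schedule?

Most likely it's the difference in cleanup. Lightly washed spores, especially from plates, survive wet heat better than banded ones, even when DPA and germination match. One rinse leaves mother cell remains, protein and clumps that may protect them, though the mechanism is uncertain. Your retest and probe trace clear the heating.

Compare the lots under phase contrast, then clean a portion of the big one. Wash it five or more times in cold water, removing the loose upper layer of the pellet, and disperse it by vortexing with 0.01 to 0.05% Tween 80. Band another portion exactly as before. Heat both beside the untreated big lot and the small lot, at matched counts in the same final medium, sampling at 0, 10, 20 and 30 minutes. A rise in the unheated count after dispersal points to clumps, but dispersal alone may not close the gap.

If you need to match the small lot and washing restores five logs, wash the whole lot. If only banding does, band it in portions and pool them, then recount and recheck the kill. If crude spores better represent what you need to kill, keep them as they are and lengthen the hold.

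If the newly banded spores still survive better, the crop itself is probably more resistant, perhaps from harvest age or uneven drying across forty plates. Either way, set the hold from this lot's own curve at the purity you'll use. As it stands, expect roughly 50 minutes for five logs if the curve is straight. It may bend, so sample beyond that, read the time directly and add a margin.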